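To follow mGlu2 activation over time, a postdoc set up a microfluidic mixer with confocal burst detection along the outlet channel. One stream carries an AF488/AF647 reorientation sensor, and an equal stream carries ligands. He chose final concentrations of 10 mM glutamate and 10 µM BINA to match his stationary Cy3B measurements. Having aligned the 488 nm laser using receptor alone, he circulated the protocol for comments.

What stands out is 10 µM BINA flowing through a 488 nm focus. That dose suits Cy3B under green excitation, but in blue light BINA adds fluorescent background, which an alignment with receptor alone would never reveal. Weak bursts can disappear, and uncorrected donor-channel background lowers the apparent FRET of the rest. He could mistake that shift for a conformational change after mixing.

He should aim for 1 µM BINA in the outlet, which means 2 µM BINA and 20 mM glutamate in the ligand stream. At saturating glutamate, this is expected to keep bursts distinct and still reorient the receptor fully at equilibrium. It need not give the same activation rate, so he must report the dose with any kinetics.

The background's size is undocumented, and the observation comes from a single setup. He should flow protein-free ligand solution, confirm that it stays well below the burst threshold at each position, and subtract rate × burst duration for each detector. His stationary Cy3B reorientation assay can confirm that both doses reach the same endpoint.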